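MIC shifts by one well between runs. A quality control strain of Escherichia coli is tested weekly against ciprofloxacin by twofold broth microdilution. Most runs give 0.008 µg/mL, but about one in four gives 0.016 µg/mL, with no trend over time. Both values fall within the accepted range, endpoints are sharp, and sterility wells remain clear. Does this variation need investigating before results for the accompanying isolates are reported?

No, the isolate results can be reported. Broth microdilution is normally reproducible to within one twofold dilution, and both values are in range, with sharp endpoints and no drift.

The concentration needed to inhibit this strain probably lies close to 0.008 µg/mL, so small differences in inoculum or incubation occasionally allow growth in that well and move the reading to 0.016 µg/mL. Record both as passes and continue weekly testing.

An investigation would be warranted if a result fell out of range, and a sustained shift to the upper limit would merit a look, especially after a change of plate or broth lot. In that case, start with the inoculum count, drug storage and a fresh subculture of the control strain.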